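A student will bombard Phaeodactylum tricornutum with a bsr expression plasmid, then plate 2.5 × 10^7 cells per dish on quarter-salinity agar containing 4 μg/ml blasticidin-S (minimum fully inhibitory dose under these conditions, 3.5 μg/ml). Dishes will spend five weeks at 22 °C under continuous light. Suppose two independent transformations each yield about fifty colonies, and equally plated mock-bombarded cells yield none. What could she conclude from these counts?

The selection is only about 14% above the minimum fully inhibitory dose, so it is reasonable to ask whether untransformed cells could produce these colonies. They might do so through spontaneous resistance, through shelter in a dense lawn, or because the drug weakens during five weeks in the light.

All of those routes are equally open to the mock-bombarded cells. They went through the same treatment and were plated at the same density on the same medium for the same time, yet they produced no colonies. If escape accounted for much of the fifty, the mock plates should have carried dozens as well. A count of zero is compatible with an average background of up to roughly three colonies per equivalent plating, which is a small fraction of the observed yield. The narrow margin was therefore sufficient under these conditions, and the second transformation shows that the outcome is repeatable.

The counts do not reveal copy number or expression level, and she would restreak and check by PCR any individual line she intends to keep.

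She can conclude that the bsr plasmid confers blasticidin-S resistance and works as a selectable marker in Phaeodactylum at 4 µg/ml on quarter-salinity agar. It yields about fifty resistant colonies per transformation, and all or nearly all of them should be true transformants.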